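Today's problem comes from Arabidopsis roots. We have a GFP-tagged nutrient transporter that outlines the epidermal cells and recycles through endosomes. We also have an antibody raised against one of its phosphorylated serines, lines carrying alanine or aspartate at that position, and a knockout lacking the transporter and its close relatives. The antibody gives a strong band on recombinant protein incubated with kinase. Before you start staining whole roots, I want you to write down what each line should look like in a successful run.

If you wrote "wild type bright, mutants dark," you might discard perfectly good slides. GFP reports all the transporter, whereas the antibody reports only the phosphorylated fraction. If phosphorylation accompanies departure from the membrane, that bright outline may never stain, whatever the recombinant band looked like. Meanwhile, some antibodies recognize aspartate, which no phosphatase can erase, so the mimic may stain where wild type does not.

Begin by blotting wild-type, phosphatase-treated, alanine and aspartate proteins together. If the mimic is recognized while the dephosphorylated and alanine forms are weak or blank, try it as your control for detection.

Next, ask whether the alanine variant internalizes slowly, which would point you inside the cell. Stain every line with and without brefeldin A, starting at 10 µM for 30 minutes, and score membrane and interior separately.

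Once these controls prove reproducible, accept runs in which mimic staining follows GFP and treated wild type gains GFP-associated internal signal that treated negatives lack. This pattern rests on evidence from one antibody, so confirm it with yours.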